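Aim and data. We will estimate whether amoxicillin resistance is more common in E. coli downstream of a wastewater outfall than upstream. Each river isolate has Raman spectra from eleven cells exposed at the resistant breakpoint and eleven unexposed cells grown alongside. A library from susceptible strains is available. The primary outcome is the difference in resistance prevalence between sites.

Susceptible cells near their inhibitory concentration can move either way along one spectral signature, or stay put. Averaging cancels these movements and linear classifiers miss one side, which would inflate resistance prevalence.

We will therefore express each cell as its spectrum minus its isolate's same-day control mean. A radial-kernel support vector machine, trained on equivalent library differences from untreated and inhibited cells, will label every exposed cell. Isolates with a "no effect" majority will count as resistant when sites are compared. Because evidence covers few strains, broth dilution will verify a subset from each site.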